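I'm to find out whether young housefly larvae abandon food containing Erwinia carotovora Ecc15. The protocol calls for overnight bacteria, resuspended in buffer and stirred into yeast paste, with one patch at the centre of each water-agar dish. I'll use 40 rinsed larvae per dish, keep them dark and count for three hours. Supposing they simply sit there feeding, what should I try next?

Before changing anything about the animals, I should ask what sustains the cells that are meant to provoke them. A stripped-down medium can keep cells alive while limiting what they make, even when some food is present. I'm reminded of isolated mouse muscle, where stretching detectably boosts protein synthesis in complete medium but not in buffer with glucose and amino acids. Richer nutrition is a possible reason.

My water agar is that buffer, and the yeast is the food that only looks sufficient. Drosophila larvae stay on such patches over plain agar, yet leave rapidly over nutrient agar, apparently because the stationary-phase bacteria need to resume metabolism. I don't know that houseflies detect the same cues, but I could end up calling them unresponsive without ever presenting any.

My next experiment will therefore change the plate under the food. I'll divide one mixture between LB agar and water agar, and rest the patches for 30 minutes before adding larvae. Clean yeast on LB will control for the base itself, and Drosophila on contaminated LB plates should show whether the mixture is repellent. Only if they leave while the houseflies stay will I record no avoidance under these conditions.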